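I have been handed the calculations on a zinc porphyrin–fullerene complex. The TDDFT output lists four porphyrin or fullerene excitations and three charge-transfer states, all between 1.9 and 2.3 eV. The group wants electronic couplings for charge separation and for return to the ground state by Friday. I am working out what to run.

The distant ground state tempts me to treat recombination pairwise, but neighboring excitations contaminate the off-diagonal charge difference, and the gap multiplies that error. Recombination couplings could be 30–100 times too large, even for fairly pure states, while separation shifts at most about threefold either way.

I need multistate fragment charge difference. I'll diagonalize the donor-minus-acceptor charge matrix over all these states plus the ground state, transform the Hamiltonian, rediagonalize within neutral and charge-transfer blocks, and read couplings between blocks. Findings vary between labs, so I'll compare both treatments, adding states until the couplings settle.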